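A crystal grown for weeks in ethanol and water can contain a carboxylic acid where the chemist put a trifluoromethyl group. This seems to be unusual, and its mechanism is unsettled, but anyone trusting the original formula would model the wrong compound.

On a plant root, minutes can be enough. Root enzymes trim long chitin fragments into less potent ones, so a sensitivity test delivers less stimulus than intended. Both substances are altered by their surroundings while assumed to be unchanged.

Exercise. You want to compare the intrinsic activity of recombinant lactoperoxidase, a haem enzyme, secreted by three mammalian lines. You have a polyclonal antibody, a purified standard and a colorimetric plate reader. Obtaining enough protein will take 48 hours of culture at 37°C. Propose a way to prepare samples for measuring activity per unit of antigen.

Solution. The enzyme lingers in medium as the compound does in solvent, with living cells nearby, as on the root. Its relative myeloperoxidase is irreversibly inactivated by hydrogen peroxide in culture, to an extent that varies by line, yet remains detectable as antigen. We should suspect similarly depressed ratios and false rankings here, although lactoperoxidase needs its own test.

Catalase during conditioning protects myeloperoxidase, so grow each line with and without it, titrating from 0.5 µM in shaded complete medium renewed daily. Add 50 nM at harvest. Immunocapture the enzyme and wash before assaying, since catalase consumes the assay's peroxide. If peroxide is doing damage, protection should raise specific activity. In that event, compare the lines at one dose that is saturating for all three.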